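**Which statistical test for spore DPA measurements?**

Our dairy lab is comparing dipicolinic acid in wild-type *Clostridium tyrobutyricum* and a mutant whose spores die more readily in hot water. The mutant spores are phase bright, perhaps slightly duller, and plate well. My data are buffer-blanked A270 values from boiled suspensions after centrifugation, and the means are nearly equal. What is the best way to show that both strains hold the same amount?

No test on those values can show that. They combine DPA with everything else absorbing at 270 nm, and DPA-deficient spores can read high without ever being heated. Dullness and wet-heat sensitivity both fit missing DPA, and good plating does not exclude it.

What you need is a baseline for each spore harvest. For about three harvests per strain, boil 2 × 10^7 spores in 1 ml for an hour and incubate an identical sample at 37°C. Clear both, subtract the unboiled A270 from the boiled, and keep the raw numbers in your report.

Then get a specific answer using terbium. Mix 10 µl of either supernatant into 115 µl Tris-buffered saline, plus or minus 800 µM terbium chloride. Fifteen minutes later, measure fluorescence (270 nm excitation, 545 nm emission) beside DPA standards. Once spike recovery checks out, run your statistics on the boiling-released DPA per spore.

The misleading absorbance is documented in *C. difficile*, and its reach beyond that species is uncertain, so your mutant could go either way.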